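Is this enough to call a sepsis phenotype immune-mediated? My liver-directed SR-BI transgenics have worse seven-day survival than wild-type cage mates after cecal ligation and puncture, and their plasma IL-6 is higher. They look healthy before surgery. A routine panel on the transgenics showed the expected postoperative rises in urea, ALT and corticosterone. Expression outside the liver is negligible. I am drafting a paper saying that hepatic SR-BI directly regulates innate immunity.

It is not enough yet. Corticosterone can rise and still fall well short of what a septic mouse needs. Hepatic SR-BI overexpression can strip nearly all adrenal lipid before any illness, probably by diverting HDL cholesterol, and that could explain both your deaths and your IL-6.

Compare corticosterone against septic wild-type mice at 24 hours. Also measure the percentage of adrenal cortex stained by Oil Red O, before and during sepsis.

Most importantly, randomize each genotype to replacement or vehicle. Replacement is subcutaneous 6α-methylprednisolone at 1.6 mg/kg with fludrocortisone acetate at 40 µg/kg right after surgery, then half doses on each of the next four days. The vehicle is 20 mL/kg saline containing 3% dimethyl sulfoxide.

Ask whether treated transgenics outlive vehicle transgenics, and ask the same separately for wild-type mice. Steroids can harm controls, so overlapping treated curves do not demonstrate rescue. They also dampen inflammation directly, so any benefit should agree with your lipid and hormone findings. The evidence is thin and comes from antibiotic-treated males, which makes checking your own line essential.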